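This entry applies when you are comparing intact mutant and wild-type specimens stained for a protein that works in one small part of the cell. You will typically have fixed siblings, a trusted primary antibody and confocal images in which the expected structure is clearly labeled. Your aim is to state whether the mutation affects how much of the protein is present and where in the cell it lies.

Such images arise because protein piles up at its destination while little is traveling at any moment. A conjugated secondary may show only the pile, which can persist despite faulty transport.

1. Inspect the transit compartment in wild type. If it is blank, that stain cannot detect a loss there. If every relevant pool shows, no amplification is needed.
2. For a missing pool, apply biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide, washing between them. Peroxidase deposits extra dye near the target. Keep azide out, because it inhibits the enzyme.
3. Titrate antibody and development time on wild type until the pool exceeds background. Stop before the plateau, which would mask differences.
4. Develop all genotypes alike, because timing changes brightness.
5. Include target-deficient and no-primary specimens, because background is amplified too.
6. Score the destination in a parallel conjugated stain, which is sharper and roughly linear.
7. Report amplified differences as relative, since the response is nonlinear.
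8. Compare both stains for every new target, because the supporting evidence covers one protein in one tissue.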